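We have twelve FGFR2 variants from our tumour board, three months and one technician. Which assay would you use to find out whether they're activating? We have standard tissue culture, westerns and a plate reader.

I'd use Ba/F3 IL-3 independence, read on your plate reader. It scales easily to twelve variants, and the same lines give you inhibitor sensitivity for the tumour board. You'll need approval for retroviral or lentiviral work.

1. In weeks 1 to 3, order the variants as sequence-verified constructs in a puromycin-selectable vector, sparing your technician the cloning. Use one isoform, usually IIIb for carcinomas. Include empty vector, wild type, kinase-dead, and N549K and C382R as positives. Those are IIIc positions, so check each report's transcript before ordering.
2. In weeks 4 to 6, make three independent pools per construct at low multiplicity, in staggered batches. Select in about 1 to 2 µg/ml puromycin with IL-3 present, confirm comparable expression by western, and freeze stocks.
3. In weeks 7 to 9, wash three times to remove IL-3 and seed 5,000 cells per well in 96-well plates. Read with CellTiter-Glo or resazurin on days 0, 3, 5 and 7. Run with and without FGF1 (10 ng/ml, plus a few lower doses) and heparin (5 µg/ml), because variants like S252W need ligand. Keep IL-3 wells as a health control.
4. In weeks 10 to 12, confirm hits by blotting for pFGFR, pFRS2 and pERK after a four-hour starve, and run 72-hour dose responses with pemigatinib or futibatinib.

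Call a variant activating if it beats wild type across independent pools and an FGFR inhibitor blocks that growth. Be wary of late outgrowth in a single pool, which can reflect a secondary mutation. Report negatives as showing no activation in this assay.

If you can't get Ba/F3, NIH3T3 focus formation is a good substitute, taking two to three weeks per run, though it's less quantitative. If viral work is the obstacle, transiently transfect HEK293T cells and blot for pFRS2, keeping the DNA low because overexpressed wild type activates itself.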